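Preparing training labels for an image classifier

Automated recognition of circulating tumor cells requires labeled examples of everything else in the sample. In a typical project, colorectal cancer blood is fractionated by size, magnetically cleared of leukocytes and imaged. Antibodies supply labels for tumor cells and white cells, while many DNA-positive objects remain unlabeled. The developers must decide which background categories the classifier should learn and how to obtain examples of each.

Create a bare-nucleus category and label it by positive staining. Include fluorescent concanavalin A, thresholded on isolated nuclei and intact cells, and select lectin-positive objects lacking tumor markers, CD45/CD16, glycophorin A and CD41. Verify that they have no cytoplasm.

Such nuclei pass size selection and evade depletion, so they can make up about half the background. Labeling all unstained objects as erythroblasts would train that error into the model. Nuclei, leukocytes, erythroblasts and megakaryocytes together can cover over nine tenths of background. These proportions are provisional and should be measured locally.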